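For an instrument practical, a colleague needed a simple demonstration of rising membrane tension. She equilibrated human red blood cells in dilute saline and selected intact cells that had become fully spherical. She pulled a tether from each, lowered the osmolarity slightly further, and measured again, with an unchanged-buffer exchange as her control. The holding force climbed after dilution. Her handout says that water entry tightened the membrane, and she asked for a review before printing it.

Her explanation is sound. Swelling becomes an unreliable guide when a cell has spare area to draw on. A folded leukocyte, for example, may enlarge greatly under mild shock without a detectable change in tether force. Results for such cells vary between groups and need checking in each cell type.

These red cells were already spherical at baseline. They have no surface folds or internal membrane stores, and rounding has used up the slack in their original disc shape. Further water entry must stretch the membrane, so the usual analysis applies.

She should divide each cell's final force by its initial force and report the mean ratio with a confidence interval, checking it against the control exchange. Because T = F²/(8π²κ), squaring each ratio gives the fold change in apparent tension, provided bending rigidity κ stays constant. She should exclude cells that lose hemoglobin contrast, since the membrane tolerates only a few percent of area stretch. The handout can be printed as written.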